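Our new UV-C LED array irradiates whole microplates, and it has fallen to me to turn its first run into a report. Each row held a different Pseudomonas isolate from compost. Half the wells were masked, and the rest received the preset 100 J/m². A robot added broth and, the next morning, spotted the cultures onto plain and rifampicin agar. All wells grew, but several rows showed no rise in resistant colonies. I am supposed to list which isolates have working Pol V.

Growth by morning tells me little about how many cells survived, since a few can refill a well. If the preset killed most prospective mutants, a very mutable isolate could look inert. Having several Pol V operons does not guarantee UV tolerance, and a response invisible at 100 J/m² can reach tens of fold at a twentieth of that dose. Rerunning the same plate would not expose this.

I will therefore program columns for 0, 2, 5, 10, 20 and 100 J/m², using independent mid-exponential cultures with matched medium, density and volume. Strains with and without Pol V will run alongside. The robot must sample for survival right after exposure, before dark regrowth. I will then calculate resistant cells per viable cell and express each dose's median relative to the masked median.

These doses have limited support, and our wavelength and wells may shift the useful range. If the weakest exposure gives the largest response or kills heavily, I will reduce it further. Today's flat rows are inconclusive, and even responding rows need genetic evidence before I credit Pol V.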